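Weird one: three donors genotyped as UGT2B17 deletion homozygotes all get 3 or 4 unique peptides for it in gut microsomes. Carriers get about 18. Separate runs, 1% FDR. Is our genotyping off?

Your genotyping is probably right. In families of similar proteins, samples lacking a gene can still yield several "unique" peptides, so 3 or 4 don't establish presence. Possible causes, likeliest first:

1. The peptides are misassigned. UGT2B17 is about 95% identical to UGT2B15 and also resembles UGT2B7, and "unique" may only mean unique to a protein group. Check each against the full proteome, including common variants and treating isoleucine and leucine as equivalent, then drop any that are shared.
2. Identifications were transferred. Separately acquired runs can still be linked by match between runs, so look for actual MS/MS spectra in those donors and reprocess with matching off.
3. There is carryover or cross-contamination. UGT2B17 is abundant in carrier intestine, so see whether these are its strongest peptides and whether carriers ran just before. Reinject after clean blanks, and prepare fresh digests if real signal persists.

Start with the sequences and intensities, which need no instrument time. Shared peptides should remain substantial in deletion donors, whereas carryover is usually around 1% of carrier signal or less. Random false matches at 1% FDR are unlikely to recur like this.

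Then, using only specific peptides, calculate each donor's coverage of the sequence detected in any donor, and compare the same peptides' intensities with the carriers'. Patchy coverage with trace signal means probable absence, even if you never find the source.

I'd only repeat the genotyping, using a copy number assay on the same tissue, if fresh preparations show truly specific peptides well above trace levels, with retention times and fragment ratios matching the carriers. For quantification, use just the peptides that pass these checks.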